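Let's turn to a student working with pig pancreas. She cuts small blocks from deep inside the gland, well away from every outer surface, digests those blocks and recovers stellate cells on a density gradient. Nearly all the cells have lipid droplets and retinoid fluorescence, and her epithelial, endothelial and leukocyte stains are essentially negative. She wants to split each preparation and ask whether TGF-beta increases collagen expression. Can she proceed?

You may remember that checks like these can mislead us in the mouse. There we digest the whole pancreas, including its mesothelial covering. Those surface cells can settle in the stellate band, and many seem to pass the retinoid gate. That is why, with mouse preparations, we measure Msln, Upk1b and GPM6A and select SCA1-positive fibroblasts when necessary.

Now think about what went into this student's tube. She used only tissue from deep within a large gland. Mesothelium lies on the outside, so it was left behind before digestion began. A gradient cannot enrich a cell that was never loaded onto it. She has no reason to add a sort to remove mesothelium, which would cost her cells and might activate the rest.

So yes, she can proceed on her usual checks. She should divide each preparation between vehicle and TGF-beta, keep plating density and culture time matched, and measure collagen transcripts against stable reference genes. She then makes a paired comparison, counting each animal as one biological replicate.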